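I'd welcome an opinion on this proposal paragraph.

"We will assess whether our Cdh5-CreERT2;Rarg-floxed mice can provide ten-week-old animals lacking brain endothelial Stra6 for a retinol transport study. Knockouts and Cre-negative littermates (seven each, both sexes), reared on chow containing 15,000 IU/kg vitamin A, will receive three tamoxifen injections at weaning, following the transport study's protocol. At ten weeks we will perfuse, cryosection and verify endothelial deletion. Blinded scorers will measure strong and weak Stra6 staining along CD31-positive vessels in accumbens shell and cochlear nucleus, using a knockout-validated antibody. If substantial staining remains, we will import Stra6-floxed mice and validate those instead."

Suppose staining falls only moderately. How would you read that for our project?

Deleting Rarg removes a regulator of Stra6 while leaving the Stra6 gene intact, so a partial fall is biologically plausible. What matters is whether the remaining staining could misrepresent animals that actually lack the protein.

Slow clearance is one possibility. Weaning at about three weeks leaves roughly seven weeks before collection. However, the vitamin A-rich chow will probably have induced Stra6 before deletion, and its lifetime in these vessels is unknown, so some could persist. Other retinoic acid receptors might also sustain production. This ambiguity would matter in a study of how strongly Stra6 depends on RARγ, where leftover protein could mimic independence. Here the question is only whether ten-week-old mice lack the protein under the transport study's own protocol, and Stra6 from either source could carry retinol.

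The measurement itself is well protected. Deletion is verified, the antibody is knockout-validated, and CD31 locates the vessels. Blinded scoring of both strong and weak staining keeps dimmed vessels from being counted as negative.

A moderate fall should therefore be read as too much Stra6 remaining for this purpose, without implying that RARγ is unimportant. The right course is the planned one: import the Stra6-floxed mice and validate them.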